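Residues can hold more than one job, so a mutation may abolish more than you ordered. Take the protein TDP43. Replace every aromatic residue in its disordered segments, and both droplet formation and splicing suffer. Droplets seem essential, until you change only the phenylalanines: droplets go, but splicing largely stays. Two tryptophans were supporting it separately.

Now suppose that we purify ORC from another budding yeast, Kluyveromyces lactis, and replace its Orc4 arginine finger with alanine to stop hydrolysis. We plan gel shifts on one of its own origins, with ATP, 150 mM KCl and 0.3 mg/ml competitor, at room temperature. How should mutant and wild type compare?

You might predict equal bands. But that arginine, like those aromatics, could have another job, here helping bound ATP to promote DNA binding. I would suspect a weaker band, tempting us to declare hydrolysis essential.

My grounds come from Saccharomyces cerevisiae. Its Orc4-R267A passes mild footprinting tests, yet in this buffer it misses the whole sevenfold or so that ATP adds to wild-type binding. For our species, that remains a suspicion. We can hardly make a smaller mutation, so change the nucleotide. Test both proteins with ATP, ATPγS and neither. If wild type binds well with ATPγS, as it does in S. cerevisiae, make that your origin-bound, hydrolysis-suppressed preparation.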